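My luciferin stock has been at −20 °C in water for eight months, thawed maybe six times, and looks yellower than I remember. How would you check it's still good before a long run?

I'd compare it with freshly dissolved luciferin in a short side-by-side test, or simply replace it if you have powder, since that costs less than a failed run. It may well still work. Luciferin solutions are normally pale yellow, but deepening colour can mean oxidation, and some breakdown products inhibit luciferase.

1. Thaw the stock in the dark and mix well. Discard it if it is brown, cloudy or has a precipitate that won't redissolve.
2. Make a fresh reference at the same concentration. The potassium and sodium salts dissolve in water, whereas the free acid needs neutralising.
3. Dilute both in your usual assay medium to the working concentration, typically 100 µM for worms, and also to a tenth of that. The lower concentration helps reveal losses that saturation would hide.
4. Add equal amounts of your reporter sample to four to six wells per condition. For worms, use about 20 synchronised, feeding animals per well, avoiding a molt. Purified luciferase with ATP and magnesium gives tighter numbers, but run it on a separate plate from dim samples.
5. Include blanks without reporter, leave gaps between groups, and read for 30 to 60 minutes, comparing signals once they settle.

As a rule of thumb, I'd use the old stock if it comes within about 20% of fresh at both concentrations with similar background. If it is clearly dimmer, throw it out, because adding more also adds more inhibitor. Absorbance near 330 nm is only a rough check, as degraded material absorbs too.

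If you have no fresh material, run an overnight pilot and compare its signal over background with an earlier run at the same settings. That is adequate for timing measurements, though not for comparing absolute brightness.

Freeze the next batch at 10 to 20 mM in single-use, foil-wrapped aliquots, ideally at −80 °C, and use one batch for any runs you plan to compare.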